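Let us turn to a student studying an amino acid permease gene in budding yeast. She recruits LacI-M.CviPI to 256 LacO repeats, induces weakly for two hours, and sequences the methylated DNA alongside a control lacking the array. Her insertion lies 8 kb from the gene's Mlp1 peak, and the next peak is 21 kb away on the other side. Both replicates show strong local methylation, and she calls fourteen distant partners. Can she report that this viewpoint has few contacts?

Before accepting a short list, ask where the enzyme was parked. When an array lies within roughly 3 kb of a pore attachment, you can miss most of the distant partners, probably because the tether keeps it from roaming. Nearby DNA still gets methylated, so the experiment looks healthy. The remedy in that case is to rebuild the strain with the array 7–9 kb out.

Now look at her coordinates. She has eight kilobases on one side and twenty-one on the other. Her array already has the room we would give it, so there is no reason to move it, and the ordinary reading stands.

She finishes as anyone would. She scores nucleosome-depleted regions against her control, requiring a log2 fold change over 0.7 and an adjusted P under 0.05, and classes as distant those more than 30 kb away or on another chromosome. She confirms a few pairs by targeted 3C. Then she writes that this viewpoint, 8 kb from its anchor, detected few long-distance contacts under her growth conditions.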